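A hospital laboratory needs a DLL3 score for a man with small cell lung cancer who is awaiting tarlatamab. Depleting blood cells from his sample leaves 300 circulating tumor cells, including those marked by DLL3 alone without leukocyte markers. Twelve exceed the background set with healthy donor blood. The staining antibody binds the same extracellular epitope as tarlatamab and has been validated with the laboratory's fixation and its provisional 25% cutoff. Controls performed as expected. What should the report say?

Each cell scores positive when it carries enough of the antibody's epitope to exceed background. With P positive cells among N tumor cells, the fraction displaying that epitope is estimated by f = P/N.

The quantity of interest is d, the fraction detectably displaying the drug's binding site. Using f for d requires the two sites to be present together. That can fail with an antibody against DLL3's cytoplasmic tail, because splicing may change the tail and spare the drug's site, unnoticed by cell-line controls. Such a negative would be reported as "cytoplasmic epitope not detected", pending extracellular staining and transcript sequencing.

Here the antibody and tarlatamab share one epitope. Any variant that loses it for the stain also loses it for the drug, so f estimates d directly and neither extra test is needed.

It follows that f = 12/300 = 4%, well below 25%. The report should say, "DLL3 is low, with the tarlatamab epitope detected on 4% of circulating tumor cells." This is unfavorable on average, though it should not decide treatment alone. Expression below the detection limit and tumor sites that were not sampled remain outside the measurement.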